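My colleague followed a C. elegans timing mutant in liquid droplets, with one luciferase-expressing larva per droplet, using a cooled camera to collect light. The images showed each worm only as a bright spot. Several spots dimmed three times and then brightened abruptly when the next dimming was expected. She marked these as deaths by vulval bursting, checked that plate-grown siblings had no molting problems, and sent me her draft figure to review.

The bursting label is premature. Brightening that replaces an expected dimming can reflect failure to shed the pharyngeal cuticle, which need not kill immediately. Her plate check cannot exclude this, because the defect may appear only in liquid. She should recover worms from the recorded droplets, including normal-trace controls, and examine them by differential interference contrast. Cuticle still attached through the mouth plug indicates a failed molt, whereas tissue extruded from the vulva indicates bursting. The association rests on endpoint imaging of one double mutant, so her strain needs its own confirmation.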